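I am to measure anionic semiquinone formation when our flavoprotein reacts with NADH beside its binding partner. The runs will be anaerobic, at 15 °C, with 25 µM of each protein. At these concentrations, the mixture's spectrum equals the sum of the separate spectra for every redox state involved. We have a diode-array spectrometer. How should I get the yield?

A fit would hold the component spectra constant and solve for amounts, and any error in a constant gets passed to the unknowns. With flavoproteins that can matter: a partner may dim the semiquinone while promoting its formation, so that free-protein references undercount it.

But that requires the mixture to absorb differently from its parts. Ours doesn't, in any relevant state, including the semiquinone, and at the very concentrations I'll use. There is no discrepancy for the fit to pass on.

I'll use ordinary spectral fitting, then. I'll record full spectra, fit the separate proteins' references together with NADH, include hydroquinone because its formation offsets the rise at 377 nm, and divide fitted semiquinone by total flavoprotein.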